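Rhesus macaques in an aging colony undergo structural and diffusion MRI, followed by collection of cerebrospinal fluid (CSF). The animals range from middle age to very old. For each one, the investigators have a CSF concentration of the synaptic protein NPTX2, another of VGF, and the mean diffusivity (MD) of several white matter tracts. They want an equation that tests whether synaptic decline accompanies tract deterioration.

A quick regression could mistake ventricular enlargement for a synapse–tract link. With CSF fraction f, measured MD ≈ (1 − f)D + 4fD = D(1 + 3f), where D is tissue diffusivity. Larger ventricles may raise f while diluting protein, yielding a negative slope despite anisotropy thresholds or white matter volume adjustment.

Therefore, hold their shared cause fixed. Regress ventricular on intracranial volume, add the standardized residual to each protein–tract model, and compare protein coefficients in the same animals. Substantial shrinkage makes the association inseparable from enlargement, though not necessarily artifactual.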